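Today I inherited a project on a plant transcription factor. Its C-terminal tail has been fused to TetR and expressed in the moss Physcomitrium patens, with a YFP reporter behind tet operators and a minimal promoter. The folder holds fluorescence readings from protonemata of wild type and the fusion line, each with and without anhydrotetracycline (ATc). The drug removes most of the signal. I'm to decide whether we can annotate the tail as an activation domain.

What does the drug actually take away? It pulls TetR and the tail off the DNA together, so the drop belongs to the whole protein. In Plasmodium berghei, bare TetR can drive this type of reporter enough to explain essentially all of a fusion's output. That is known from one reporter design, without a mechanism, and may not hold in moss. I have to measure it, since repeating the existing readings cannot separate the two contributions.

I'll target TetR without the tail to the same locus, keeping the promoters and reporter unchanged, and verify single copies and similar protein levels in both lines. Then I'll measure protonemata of equal age, with wild type alongside.

Using untreated means, fold activation is (fusion − wild type) / (TetR-only − wild type). If bare TetR sits near background, I'll report fusion minus TetR-only. The annotation requires a significant excess over TetR-only across independent experiments, and drug repression gets its own column.

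For now, my entry will read: "Expression is ATc-repressible, and the tail's contribution is undetermined."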